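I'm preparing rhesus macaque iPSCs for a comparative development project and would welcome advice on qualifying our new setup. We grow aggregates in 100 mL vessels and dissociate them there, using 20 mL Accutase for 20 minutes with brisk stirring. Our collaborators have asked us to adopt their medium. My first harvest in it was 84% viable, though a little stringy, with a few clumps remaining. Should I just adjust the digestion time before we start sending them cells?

Measure what fraction of the cells you recover before you adjust the timing. Your 84% describes only cells that reached the counter. The strings may be DNA from lysed cells, and half the culture could disappear with little effect on viability.

1. Set up expendable vessels in both media. Replicate the original medium so that its harvests give you an acceptance limit.
2. On harvest day, stir just fast enough to lift every aggregate, remove 3 mL, and write down the volume remaining.
3. Spin the sample down and add 1 mL Accutase. Hold it at 37°C for 20 minutes, flicking at five-minute intervals and saving trituration for the end. Check under the microscope that your macaque aggregates have dispersed, since everything rests on this reference.
4. Count three times. Divide the mean by three to undo the concentration, then multiply by the remaining culture volume to get the cells available.
5. Harvest the vessel unchanged. Look for uniform cloudiness, and record strings, clumps, or clear liquid.
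6. Multiply harvested cells/mL by resuspension volume, divide by the cells available, and express the result as a percentage.

If recovery drops in your collaborators' medium, suspect the stirring first, because tube and vessel spent equally long in enzyme. Cutting the time may therefore achieve little. Extending it is risky too, since cells can be lysing while clumps persist.

In that case, try reduced speed, gentle dissociation outside the vessel, and a range of Pluronic concentrations during growth. The evidence for medium-dependent shear sensitivity is thin and may not carry over to your line, and these fixes are untested. Let recovery decide, and maintain your stocks in the original medium.

Before shipping, complete at least three vessel-to-vessel passages with the chosen harvest. Recovery and morphology should hold, and log cumulative expansion should follow a straight line over time.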